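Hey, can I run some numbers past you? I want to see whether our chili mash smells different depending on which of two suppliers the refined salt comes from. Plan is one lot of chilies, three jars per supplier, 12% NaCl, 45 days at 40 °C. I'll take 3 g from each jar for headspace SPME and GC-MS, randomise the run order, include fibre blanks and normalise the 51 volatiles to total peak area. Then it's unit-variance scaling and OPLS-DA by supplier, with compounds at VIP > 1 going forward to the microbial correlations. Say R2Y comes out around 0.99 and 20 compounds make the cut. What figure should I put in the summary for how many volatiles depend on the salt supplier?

The useful starting point is what this analysis would return if the two salts were identical. There are six independent jars and 51 variables. Six centred samples span only five dimensions, so a supervised model has ample freedom to separate almost any split into two groups of three. An R2Y of 0.99 describes that fit and is quite achievable with noise.

The VIP threshold offers no protection. VIP scores are scaled so that their mean square is one, so some compounds exceed one whether or not the supplier matters. With unit-variance scaling, predictive VIP largely follows each compound's correlation with the group label. For six jars and no real effect, the root-mean-square correlation is about 0.45, and roughly 35 to 40% of compounds will exceed it. That is about 18 to 20 of 51, essentially the proposed result. Randomised runs and fibre blanks cannot correct this.

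Permutation cannot rescue the claim either. Six jars allow only ten distinct three-versus-three splits, so the smallest exact P value is 0.1. Refitting the other nine is still instructive, since they will probably give similarly impressive fits and lists. Two refined salts, both almost entirely sodium chloride, are also unlikely to have large effects unless additives such as iodate differ.

The summary should therefore give no count of supplier-dependent volatiles. A fair wording is: "An exploratory comparison of three jars per supplier did not establish a supplier effect; the 20 compounds with VIP above 1 are about as many as expected by chance." This does not show that the effect is zero. The list should not go forward to microbial correlations as established markers. Instead, any compounds with large, consistent differences should be specified in advance and tested in a fresh fermentation, with perhaps six to eight jars per supplier, several salt lots and false discovery rate control. A blinded triangle test would show whether the mash actually smells different.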